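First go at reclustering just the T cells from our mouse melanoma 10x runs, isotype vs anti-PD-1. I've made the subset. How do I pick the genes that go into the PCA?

Recompute highly variable genes on the T cell subset, since the original list mostly distinguishes major lineages. In Seurat, run FindVariableFeatures on the RNA assay with the vst method and 2,000 features, then rerun ScaleData and RunPCA. If you used SCTransform, rerun that instead. Use one list for both arms, ideally ranking genes across samples so that no single tumor dominates.

Before the PCA, remove TCR variable and joining genes (Trav, Traj, Trbv, Trbj and their gamma and delta counterparts), or expanded clones can form their own clusters. I'd drop mitochondrial and ribosomal protein genes too, plus Malat1, Gm42418, Cmss1 and Cdk8, which sometimes split cells by library. To find similar suspects, compare libraries within each major cell type in the full dataset, looking for a few unrelated genes that shift the same way in all of them. Take these genes off the variable list only, keeping them in the data. Leave interferon, effector and exhaustion genes in, even if they shift across cell types, as they may carry your treatment effect.

Start with about 20 PCs and resolution 0.5, then read the top loadings. Lyz2, C1qa or Pmel suggests doublets or ambient RNA, so remove any clear doublet clusters and select genes again. Mki67 and Top2a will probably mark a cycling cluster, which is worth keeping. Regress out cell cycle only if it hides the states you want.

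A good list should resolve Tregs (Foxp3), naive or memory-like cells (Tcf7, Sell) and exhausted CD8 cells (Tox, Havcr2). Compare their proportions between arms with mice as the replicates.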